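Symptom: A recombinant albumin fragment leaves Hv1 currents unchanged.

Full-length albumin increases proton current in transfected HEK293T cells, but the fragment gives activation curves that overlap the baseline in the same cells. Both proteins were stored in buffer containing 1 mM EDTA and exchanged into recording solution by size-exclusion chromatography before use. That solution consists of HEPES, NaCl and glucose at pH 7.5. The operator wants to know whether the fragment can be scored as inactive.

Assessment: The fragment is probably inactive at this dose. False negatives are a concern when EDTA or EGTA reaches the outside of these cells, because the chelator itself makes Hv1 open at much lower voltages and can use up the available response. Here the column removed the storage buffer, and the recording solution contributes no chelator. Full-length albumin also works after identical handling. Continue with the normal checks for an inactive sample.

Action:

1. Measure the concentration after the column, since chromatography dilutes protein. Compare fragment and parent at equal molarity.
2. Check for degradation on a gel and for aggregation in the elution profile. Assess folding by circular dichroism if it is available.
3. Confirm that the applied solution is still at pH 7.5.
4. Apply the highest soluble concentration, followed by full-length albumin.

If the sample passes and the curves still overlap, score the fragment as showing no activation over that range. Whether it binds without activating is a separate question for a binding assay.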